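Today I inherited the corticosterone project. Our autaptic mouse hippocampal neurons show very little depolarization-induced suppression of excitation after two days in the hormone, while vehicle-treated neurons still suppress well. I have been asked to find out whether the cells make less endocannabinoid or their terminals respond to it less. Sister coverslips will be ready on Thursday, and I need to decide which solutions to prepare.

The standard move is a WIN55,212-2 curve, yet that could look normal, EC50 included, with CB1 badly compromised. Such an efficacious agonist probably has receptors to spare. I'll therefore also prepare 2-AG at 0.1–10 µM, to bypass synthesis, and THC at 0.01–1 µM, because partial agonists expose losses earlier. Stimulating at 0.1 Hz, I'll compare each drug's EC50 and maximum between groups. Blunted 2-AG and THC responses mean impaired CB1 signaling, whereas three normal curves suggest deficient supply. Other labs' experience is mixed, so I'll verify the pattern in another plating.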